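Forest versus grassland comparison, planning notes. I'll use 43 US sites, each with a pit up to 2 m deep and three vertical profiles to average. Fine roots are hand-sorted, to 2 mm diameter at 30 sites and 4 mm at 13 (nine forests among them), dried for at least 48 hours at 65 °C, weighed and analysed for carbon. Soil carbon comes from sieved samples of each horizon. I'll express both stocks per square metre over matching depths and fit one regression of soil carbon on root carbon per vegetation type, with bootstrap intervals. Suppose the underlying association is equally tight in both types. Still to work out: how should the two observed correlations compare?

Let's follow a root out of the pit. Once cut, it keeps respiring through transport and sorting, and leaks some solutes if washed. In the oven it soon dies and dries. Most of its carbon sits in cell walls, which survive both the wait and 65 °C, so with ordinary cool storage we lose roughly a few percent. Its finest tips may snap off and pass through the sieve, but they add little to the much larger soil stock. Neither loss should do much to reorder our sites.

Now let's be a 3 mm woody root. At 30 sites we are discarded, and at 13 we are weighed. Grasses make few roots this thick, so the extra carbon lands mainly in nine forests, pushing those points sideways on our plot. Could that hide the forest relationship?

We can size it roughly. Suppose the wider cutoff multiplies root carbon by 1.5 to 2 at about a third of the forests. On a natural log scale, that adds scatter with a standard deviation of about 0.2 to 0.3. But forests across the US plausibly span tenfold or more in root stock, a standard deviation near 0.7. Combining those variances shrinks the correlation by only about 4 to 10 percent, so a true 0.60 becomes roughly 0.55. To halve it, we would need the thicker roots to inflate stocks about tenfold, or our forests to be unusually alike. The bias could be larger, in either direction, if those nine sites share extreme soil carbon values, but nothing here suggests that.

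So we should expect similar correlations, with the forest one perhaps slightly lower and the gap well inside the bootstrap intervals. We can check by adding cutoff as a covariate or refitting with only the 2 mm sites. If grasslands showed a strong relationship and forests none, the mixed cutoff would be an unlikely explanation.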